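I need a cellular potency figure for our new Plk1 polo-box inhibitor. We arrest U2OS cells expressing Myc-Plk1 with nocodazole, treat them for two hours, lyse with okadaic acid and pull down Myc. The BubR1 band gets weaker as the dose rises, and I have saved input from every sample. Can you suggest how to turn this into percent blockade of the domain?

Change the partner you measure before fitting a curve. BubR1 docks after priming by Cdk1, and inhibiting Plk1 probably lowers Cdk1 activity. A third to over half of its recovery can vanish without competition, despite nocodazole and okadaic acid.

1. Probe for PBIP1/CENP-U, which Plk1 primes itself, using a gel and antibody that reveal its slow, phosphorylated forms.
2. Calculate R = background-subtracted phospho-PBIP1/precipitated Myc-Plk1 and F = R(inhibitor)/R(vehicle). Apparent inhibition is 1 − F.
3. Measure shifted and unshifted PBIP1 separately in your inputs. If the shifted form falls, reduce the dose or exposure.
4. Repeat with Plk1 mutated at an inhibitor contact, after confirming in vitro that it resists the inhibitor and still binds phosphopeptide. Its F should stay near 1, and any loss is indirect or off-target. This bait can sustain PBIP1 priming itself, so step 3 remains necessary.

Support for this approach is narrow, and other labs report mixed results. Probe the resistant pull-downs for BubR1 too, to see whether indirect loss occurs in your cells.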